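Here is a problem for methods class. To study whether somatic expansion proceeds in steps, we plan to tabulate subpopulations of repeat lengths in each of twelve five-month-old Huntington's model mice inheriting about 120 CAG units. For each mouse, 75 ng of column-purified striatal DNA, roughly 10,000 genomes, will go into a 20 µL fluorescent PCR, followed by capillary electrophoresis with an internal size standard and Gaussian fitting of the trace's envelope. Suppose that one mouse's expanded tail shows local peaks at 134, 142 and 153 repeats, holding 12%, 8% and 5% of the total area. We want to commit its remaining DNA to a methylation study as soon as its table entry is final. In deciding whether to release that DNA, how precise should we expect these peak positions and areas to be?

The tempting estimate comes from counting input molecules. With one mutant allele per genome, 10,000 genomes put 1,200, 800 and 500 molecules in your three peaks. Relative sampling errors would be 1/√1,200 ≈ 3%, 1/√800 ≈ 3.5% and 1/√500 ≈ 4.5%, which would make the entry look secure.

Electrophoresis is unlikely to undermine that, because the internal standard should make sizing repeatable to about one repeat, although a systematic offset can remain. Ordinary stutter broadens peaks, and preferential amplification of short alleles understates the tail, but both act fairly smoothly and should not create three separate bumps.

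The weaker assumption is that every input molecule contributes equally. Long, GC-rich repeats can be copied inefficiently from genomic DNA, and molecules that happen to be copied in the first cycles gain a lasting advantage. The trace could thus represent far fewer templates than you added. Neither the DNA mass nor column purification establishes that effective number.

For illustration, if it were 200, the peaks would rest on 200 × 0.12 = 24, 200 × 0.08 = 16 and 200 × 0.05 = 10 molecules. Their relative errors would be 1/√24 ≈ 20%, 1/√16 = 25% and 1/√10 ≈ 32%. Worse, so few molecules drawn from a smooth tail can cluster by chance, and stutter would blur those clusters into convincing peaks. Gaussian fitting could then report tight errors for features that move or vanish in the next reaction, mimicking the very steps you are looking for.

You therefore cannot assign a precision from this trace. I expect the main peak and overall tail to reproduce reasonably well, but there is a substantial risk that the local peaks shift by several repeats or disappear, with areas changing by tens of percent of their values. I am unsure how large the variation will be, but confident that one reaction cannot reveal it.

Hold the DNA and run at least three more independent PCRs from the extract, since reinjections would miss this error. Release it once you have either tabulated recurring peaks with their between-reaction spread or recorded the tail as unresolved.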